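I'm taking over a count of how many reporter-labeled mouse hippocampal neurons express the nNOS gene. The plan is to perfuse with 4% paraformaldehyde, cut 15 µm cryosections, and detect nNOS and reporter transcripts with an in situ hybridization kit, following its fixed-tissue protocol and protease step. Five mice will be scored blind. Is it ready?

The sample is treated before the probe goes on, which can leave targets covered and counts low. In lipid overlays, blocker applied first can erase binding, possibly by burying the lipid heads. And 4% fixation probably masks nNOS protein, hiding about half the somata that an antibody finds after brief 1% fixation.

That failure, though, requires an antibody to recognize a patch of protein. My probes pair with RNA, so the state of the nNOS epitope is irrelevant. Fixation at 4% is standard for retaining transcripts, and the protease step is there to give probes access. I'll keep the fixation, follow the kit, and report the fraction of labeled cells containing nNOS mRNA.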